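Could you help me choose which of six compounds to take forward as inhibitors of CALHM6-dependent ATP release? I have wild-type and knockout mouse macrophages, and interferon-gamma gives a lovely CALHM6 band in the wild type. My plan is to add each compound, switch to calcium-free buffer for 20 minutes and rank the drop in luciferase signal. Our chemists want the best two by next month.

Change the collection step before ranking anything. Unlike CALHM1, CALHM6 releases no detectable ATP on brief calcium withdrawal, probably because even plentiful protein sits inside the cell awaiting recruitment. You would be ranking effects on background and could discard a real inhibitor.

**First, establish a signal.** Skip the interferon, since the stimuli below induce CALHM6 within two hours. Plate both genotypes equally, at about 150,000 resting cells per well in 48-well plates, or an estimated 50,000 in 96-well plates. Use chelator-free DMEM with its usual calcium and magnesium.

Give poly(I:C) at 50 µg/ml, LPS at 100 ng/ml and ARL 67156 at 1 mM simultaneously. Baseline wells get only ARL 67156, which limits ATP degradation and must be present throughout. Allow three hours at 37°C with no washes or medium changes, then assay the supernatant against nanomolar ATP standards in the same medium.

Your assay window is D = (stimulated − baseline wild type) − (stimulated − baseline knockout). It may be only around 10 nM. The conditions are thinly tested, so make sure D is reproducible across your own mice.

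**Next, test the compounds.** Run all four groups with each compound and with vehicle. Calculate percent inhibition as 100 × (1 − D with compound / D with vehicle).

**Then exclude artifacts.** Measure LDH, because a little cell damage can swamp this window. Follow an ATP spike through the full incubation, particularly if you use serum, and add each compound to the standards to detect luciferase interference.

Send the chemists the two strongest inhibitors that pass these checks, but do not call them pore blockers yet. They might affect induction or trafficking, and dependence on CALHM6 does not establish that ATP travels through it.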